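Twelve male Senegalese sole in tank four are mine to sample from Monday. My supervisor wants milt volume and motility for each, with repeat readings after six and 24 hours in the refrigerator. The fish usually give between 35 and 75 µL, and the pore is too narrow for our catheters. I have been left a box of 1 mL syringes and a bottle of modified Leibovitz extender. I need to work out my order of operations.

My instinct is to get clean milt, read its volume and then dilute it. But without a catheter I have almost no chance of excluding urine, and rejecting suspect drops would waste the little sperm available. Urine apparently starts the cells swimming by altering osmolality and pH. They would be deteriorating while I squinted at the scale, and fewer samples would last until Tuesday. Dilution has to happen at the moment of collection.

Before anyone lifts a fish, I will draw up 140 µL of extender, four times the low end of the range. I will push it right to the tip and write down the reading.

Next I will massage the testes gently and repeatedly, and stroke along the ducts towards the pore. Each bead of milt goes into the extender as soon as it shows, even when urine comes with it, and I will mix gently. The first portion stays in. There are hints that it is the best, though nothing firm.

Only now do I measure. If the syringe reads 200 µL, I have 60 µL of milt, which needs 240 µL of extender altogether, so I add 100 µL. If it reads 160 µL, I have just 20 µL of milt and will record a dilution factor of 160 divided by 20, or eight. I will confirm such small yields by pipette in a microtube. The tubes sit over ice and then go to 4°C.

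At each time point I will mix 1 µL with about 20 µL of seawater and read motility at 30 seconds, three times over. Movement decides whether a sample is usable, whatever its colour. I expect a decline by six hours anyway, and probably several zeros by 24, so I will give the proportion of samples still moving and the motility within that group.

If anyone wants the remainder for eggs, they should take it early. I will retest it and calculate the motile sperm available as diluted volume times its concentration times motile fraction.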